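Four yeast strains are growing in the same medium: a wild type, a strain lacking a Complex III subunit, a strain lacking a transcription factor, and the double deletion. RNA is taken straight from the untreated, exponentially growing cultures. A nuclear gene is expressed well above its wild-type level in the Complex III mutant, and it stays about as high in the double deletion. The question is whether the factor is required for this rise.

The usual approach divides the rise without the factor by the rise with it, and its flaw appears when an inhibitor has a second action. Write the rise as R + S, where R comes from respiratory failure and S from the compound's other activity. If deletion leaves a fraction f of R, the ratio is (fR + S)/(R + S), which approaches one whenever S dominates. Here no compound was added, so S is zero and the ratio equals f. Calculate (double deletion − factor deletion)/(Complex III mutant − wild type) on a linear scale. A value near one means that the factor is not required.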